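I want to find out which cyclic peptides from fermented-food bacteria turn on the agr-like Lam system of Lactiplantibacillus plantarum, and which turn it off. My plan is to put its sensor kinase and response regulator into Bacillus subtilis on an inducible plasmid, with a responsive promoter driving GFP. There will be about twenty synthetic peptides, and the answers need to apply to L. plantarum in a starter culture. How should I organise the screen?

I should run each peptide twice, once alone and once against the cognate Lam peptide, and take the important hits back to L. plantarum. With staphylococcal group-I receptors in B. subtilis, a minority of native inhibitors activate when given alone, and others can look inert until there is an agonist to block. That may not carry over to Lam, but paired wells are a cheap way to check.

Before screening, I need three readings: no inducer, inducer only, and inducer plus cognate peptide. The ratio of the last to the middle one is my working range. It can be as little as twofold in the S. aureus receiver. If mine is that cramped, I'll try less inducer first and recheck any known inhibitor I can get.

For competition, I'll choose a cognate dose that gives a clear but unsaturated signal. Anything that pulls that signal down goes on the candidate inhibitor list, even if it glows by itself. I'll recommend a peptide as a starter-culture activator only after competition and an L. plantarum reporter both agree.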